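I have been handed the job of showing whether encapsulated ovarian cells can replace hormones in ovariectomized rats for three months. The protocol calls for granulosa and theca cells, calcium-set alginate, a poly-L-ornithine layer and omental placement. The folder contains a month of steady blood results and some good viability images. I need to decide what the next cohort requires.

My instinct is to call the system stable, but these records stop too soon. Estradiol can turn downward somewhere around days 40-60. Would I notice indirectly? Probably not, since progesterone may be unchanged, FSH and LH still suppressed, and the capsules whole, viable and nearly free of fibrosis.

My priority is therefore an estradiol value every week to day 90, with no thinning of the schedule in the final month. I cannot assume a downturn either. Labs get conflicting outcomes for reasons still unknown, and bare calcium beads placed subcutaneously can last twelve weeks.

If it does turn down, I will be tempted to blame luteinization. That should push progesterone up, though, so flat progesterone would send me to the gel first. To separate these explanations, I will make calcium and strontium batches that otherwise match, with empty capsules for each and ovary-intact controls. I will also stain early and late explants for mineral. Deposits and declining estradiol confined to calcium would implicate the material. I must remember that strontium has had little testing and calcification remains an unproven cause.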